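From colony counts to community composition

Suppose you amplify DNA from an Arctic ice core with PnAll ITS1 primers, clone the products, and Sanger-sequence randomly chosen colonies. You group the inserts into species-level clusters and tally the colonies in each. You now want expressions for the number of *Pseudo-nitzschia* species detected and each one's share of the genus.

Colonies sample whatever amplified, and these primers also amplify *Fragilariopsis oceanica* (190 bp). The total is therefore N = T + F + U, comprising confirmed *Pseudo-nitzschia*, *F. oceanica* and unidentified inserts, possibly from other genera.

For a species with n colonies, n/N = (n/T)(T/N). The obvious estimate thus shrinks its share among confirmed targets by the factor T/N. Counting all clusters likewise adds a false species whenever F > 0.

So identify clusters against references spanning polar diatoms, count only confirmed *Pseudo-nitzschia*, and report n/T as a share of amplified copies. Give F/N and U/N separately.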